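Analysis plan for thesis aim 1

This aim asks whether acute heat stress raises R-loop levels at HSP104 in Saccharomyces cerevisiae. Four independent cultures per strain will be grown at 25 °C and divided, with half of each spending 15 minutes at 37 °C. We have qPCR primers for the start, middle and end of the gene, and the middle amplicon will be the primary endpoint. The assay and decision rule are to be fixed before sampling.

Assay. We will use R-ChIP, in which FLAG-tagged RNase H1 is crosslinked to chromatin with formaldehyde and immunoprecipitated. Under these conditions it shows induced enrichment at HSP104. The customary S9.6 pull-down, DRIP, shows none even when its positive locus works, and relying on it would lead us to dismiss hybrids that are likely to be present.

Strains. Cells will carry tagged RNase H1, a tagged hybrid-binding-deficient version, or empty vector. R-ChIP records enzyme occupancy, and the mutant tests whether that occupancy requires hybrid binding. Empty vector measures only the background without tagged protein.

Calculation. With 2% of each lysate saved as input, and equal elution and template volumes, percent input is 2 × 2^(input Ct − IP Ct). For each culture, we will subtract the unshifted value from the heated value. We will then compare these increases between strains, with confidence intervals.

Decision. We will report support for heat-induced R-loops if the increase at the middle amplicon is larger with intact enzyme than with either control. If the mutant rises equally, we will report enzyme association only.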